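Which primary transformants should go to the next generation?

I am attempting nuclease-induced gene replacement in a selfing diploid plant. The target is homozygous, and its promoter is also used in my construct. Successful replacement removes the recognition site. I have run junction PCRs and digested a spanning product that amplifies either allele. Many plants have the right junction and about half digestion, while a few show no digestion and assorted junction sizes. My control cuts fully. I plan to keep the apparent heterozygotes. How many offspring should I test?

Test about twelve per parent, but change your choice of parents. Start with the undigested plants that have a junction, whether it is the expected size or larger. When both sites are gone, the nuclease probably acted strongly and early, giving replacement its best chance of entering the germline. An oversized band can be donor inserted into donor, but it can also be true targeting with end joining on that side.

Your apparent heterozygotes belong in whatever space remains. A construct containing the target promoter can recombine with itself or another copy and carry a convincing junction to a random location. Add a mutated target allele and you get their pattern without replacement. Chimerism and ectopic targeting can mimic it too.

This priority comes from sparse evidence, and end joining can destroy both sites unaided, so let inheritance decide. With n selfed offspring from a nonchimeric heterozygote, your chance of finding a homozygote is 1 − 0.75^n, or 97% for twelve. Look for a retained junction, no original allele and a purely donor-derived spanning product. Then examine both ends by DNA blot and long-range PCR.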